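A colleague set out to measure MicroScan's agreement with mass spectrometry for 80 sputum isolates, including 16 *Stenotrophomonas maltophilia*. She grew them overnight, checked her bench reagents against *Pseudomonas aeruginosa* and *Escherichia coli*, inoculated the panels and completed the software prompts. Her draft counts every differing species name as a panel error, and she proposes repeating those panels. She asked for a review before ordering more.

A MicroScan biotype encodes the separately entered oxidase result along with the wells, so one positive entry can change the species reported. For *S. maltophilia*, that reading can depend on the product. Her two controls cannot show how a borderline species behaves, and fresh panels with the same oxidase product would carry the same bias.

The accuracy lost equals the species' share multiplied by its oxidase-driven misidentification rate. It makes up a fifth of her set, so if a quarter were misnamed this way, she would lose five percentage points.

Her priority should be to obtain another manufacturer's product and verify both on several confirmed *S. maltophilia*, preferably at least ten from outside the sputum set, alongside her controls. Both tests should use the same overnight blood agar growth, each read at its stated time. She should favour the product that gives negatives for this species while detecting *P. aeruginosa*, and commit to it as the deciding test before revisiting her data. An isolate that splits the products is worth storing for lot checks.

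Next, she should test the misidentified non-fermenters with the second product and recompute their biotypes from the existing wells. A return to the correct species with at least 85% probability points to oxidase. Only then should she consider repeat panels.

If her original product gives unexpected positives, she should confirm all its positives under coded labels, which preserves blinding. Both readings belong in the record. She must never enter a negative because mass spectrometry says *S. maltophilia*. Some strains are positive, and agreement between products should stand.

The revised draft should name products and lots, give accuracy before and after retesting, and distinguish oxidase errors from panel errors. It should also give her own disagreement rate, since these precautions are unvalidated and the effect is sparsely documented and unexplained.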